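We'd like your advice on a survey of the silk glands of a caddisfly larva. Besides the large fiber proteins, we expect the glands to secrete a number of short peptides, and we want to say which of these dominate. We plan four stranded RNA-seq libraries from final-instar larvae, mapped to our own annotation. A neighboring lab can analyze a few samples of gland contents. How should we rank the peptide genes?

The natural first move is to sort by transcripts per million (TPM). That can mislead, because a heavily covered, long 3′ untranslated region (UTR) raises TPM even when the coding region has few reads and the peptide is scarce. The firm examples are two ant venom genes, so find out whether any of yours behave that way.

Examine the read pileup and annotated limits of every front-runner, and take the ratio of average 3′ UTR depth to average coding depth. Uniform coverage means you can stay with TPM. Otherwise, use abundant transcripts of matching total and UTR length from the same library as a yardstick. A similar slope in those calls for addressing library bias first.

For a gene with a much larger ratio, eliminate mapping mistakes, then score the whole set by bases aligned to the coding region divided by its length. Whether this reflects peptide better is unsettled, so show both lists. Send your neighbors gland contents for mass spectrometry of the conflicting cases, and request calibrated, targeted measurements before you strike off any important peptide.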